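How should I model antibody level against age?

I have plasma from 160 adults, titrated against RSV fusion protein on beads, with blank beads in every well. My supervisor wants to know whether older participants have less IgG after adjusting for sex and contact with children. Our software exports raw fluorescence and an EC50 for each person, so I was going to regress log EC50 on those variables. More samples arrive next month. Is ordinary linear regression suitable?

Use an outcome that retains curve height, unless you have confirmed that your samples share a plateau. This could matter much more than the type of regression.

In bead assays, different people's plasma can top out at signals orders of magnitude apart. EC50 locates the halfway point relative to each person's own top, so a faint curve can score as well as a bright one. If age mainly affects height, your model could miss the association entirely.

1. Plot weak through strong samples together, with no conversion to percent of maximum. If they reach one plateau and differ mainly sideways, EC50 is reasonable. If heights vary widely, continue below, and do not constrain the fits to a common top.
2. Subtract the blank beads well by well. For each neighbouring pair of dilutions, multiply the mean net signal by the gap in log dilution. Add these to get the area under the curve (AUC), covering the same range for everyone.
3. Also compute log(antigen signal / blank signal) at a dilution with nearly maximal signal and tight replicates. Start with 1/100, because more concentrated plasma can be noisy or suppress the signal through a prozone effect.
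4. Include a titrated positive pool on every new plate to follow drift and permit calibration to a reference standard.
5. Measure a subset spanning the range in an independent quantitative assay, and calculate its Spearman correlation with each readout. Inspect the scatterplots too. If strong samples bunch at one bead or detector limit, dilute them further.
6. Choose the outcome on that agreement, and then fit your age model. If the single dilution does as well as AUC, you can use it throughout and skip titrating next month's samples.

Step 5 matters because this advice rests on limited evidence from one assay format. Even with good agreement the outcome is semiquantitative, so do not translate your coefficient into a percentage change in antibody concentration.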